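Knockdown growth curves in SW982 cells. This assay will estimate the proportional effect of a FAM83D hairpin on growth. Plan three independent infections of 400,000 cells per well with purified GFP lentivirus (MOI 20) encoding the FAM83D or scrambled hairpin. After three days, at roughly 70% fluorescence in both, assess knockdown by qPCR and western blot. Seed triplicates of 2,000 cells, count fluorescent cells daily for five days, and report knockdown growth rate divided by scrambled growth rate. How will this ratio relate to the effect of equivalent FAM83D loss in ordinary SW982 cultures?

Infection could itself slow growth, but both arms receive the same purified vector dose and three days of recovery. Roughly 70% fluorescence implies about 1.2 effective transductions per cell, or 1.7 per positive cell, which is a modest burden. A shared 10% slowdown cancels in the ratio. Distortion would require a substantial interaction with FAM83D loss, and nothing here suggests one.

The untransduced 30% do not dilute the growth effect, because only fluorescent cells are counted. They do dilute the bulk knockdown measurements, so 80% silencing would appear as about 56%. Late GFP appearance should contribute little: a rise from 70% to 75% adds just 0.1 apparent doubling to each arm.

Crowding could restrain the faster arm. With a rough doubling time of 1.5 to 2 days, however, 2,000 cells become 11,000 to 20,000, approaching confluence only at the end even in a 96-well plate.

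The ratio should therefore approximate the proportional effect of equivalent FAM83D loss in ordinary SW982 cultures, assuming the hairpin acts on target. Rates should be taken from the slopes of log counts during exponential growth.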